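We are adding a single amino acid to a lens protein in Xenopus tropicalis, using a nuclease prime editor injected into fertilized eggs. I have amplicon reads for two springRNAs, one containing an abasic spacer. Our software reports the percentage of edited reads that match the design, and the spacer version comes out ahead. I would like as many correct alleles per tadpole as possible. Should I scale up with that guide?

Ranking guides by the correct share of edited reads is common, but that share rises whenever faulty products disappear. In zebrafish embryos, a spacer curbs scaffold copying without detectably adding correct alleles. Recalculate your scores as correct reads divided by all reads, including unedited ones.

Then try a pegRNA with about 13 nt of homology template between the scaffold and insert template. In zebrafish, such an arm multiplies exact insertions severalfold. Frogs may behave differently, so sequence roughly ten embryos individually per guide and scale up whichever wins on the recalculated score.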